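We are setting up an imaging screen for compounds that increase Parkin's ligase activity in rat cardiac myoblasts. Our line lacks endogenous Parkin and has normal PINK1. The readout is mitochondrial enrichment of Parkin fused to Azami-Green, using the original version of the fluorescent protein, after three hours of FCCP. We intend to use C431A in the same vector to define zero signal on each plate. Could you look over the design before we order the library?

Run as written, the screen could report mitochondrial signal as ligase activity when none is present. Original Azami-Green is a tetramer. Self-associating tags, even dimeric GST, let C431A gather on scarce phospho-ubiquitin without depositing ubiquitin to create more docking sites. Your zero control may therefore translocate, shrinking the assay window.

First, rebuild wild type and C431A with monomeric GFP, so that strong recruitment depends on ubiquitination feedback. Next, compare both proteins under both tags, with FCCP and vehicle, scoring over 100 cells per condition in each of three experiments. Include tetrameric C431A with A320R, which disrupts phospho-ubiquitin binding and should eliminate any rescue. This pilot matters because the effect is known from overexpression in one cell line, with other tags.

Screen with the monomeric pair once wild type clearly separates from C431A, and confirm hits by measuring ubiquitination directly.

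Keep the tetramer for identifying E2 partners. Fused to an E2 and coexpressed with Ash-Parkin C431A, it turns transient binding into foci, although those foci do not prove activation.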